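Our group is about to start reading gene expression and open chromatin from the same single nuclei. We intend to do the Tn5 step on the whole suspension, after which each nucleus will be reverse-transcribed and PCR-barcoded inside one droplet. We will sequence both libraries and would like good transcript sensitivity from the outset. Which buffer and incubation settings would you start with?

Start with a master mix giving each droplet 4 mM MgCl₂, 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked oligonucleotide that pairs with the Tn5 adapter. Allow 90 minutes at 42°C for reverse transcription.

Chasing sensitivity through magnesium or time alone yields more RNA but leaves a smaller share of ATAC reads in peaks. The additives return that share to roughly what 2 mM gives, with RNA yield intact. This holds for mouse fibroblast nuclei on one platform, so watch both readouts in your system. Make the supplemented mix your default.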